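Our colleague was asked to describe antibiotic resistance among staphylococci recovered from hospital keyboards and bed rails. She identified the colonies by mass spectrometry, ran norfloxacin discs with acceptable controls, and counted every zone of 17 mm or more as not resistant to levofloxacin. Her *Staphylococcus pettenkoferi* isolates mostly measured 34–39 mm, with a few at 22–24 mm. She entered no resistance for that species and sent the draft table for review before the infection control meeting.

Zones like these arise from two influences: the species' natural sensitivity sets the starting diameter, and acquired resistance shrinks it. *S. pettenkoferi* starts at around 36 mm. Isolates with gyrA and parC mutations can resist levofloxacin while retaining zones of 22–25 mm, well clear of the general staphylococcal cutoff. Her table may therefore undercount resistance, and the control strain could not have warned her.

We recommend the following revision.

1. Separate the readings by species, and judge each against its species' usual diameter as well as 17 mm. The *S. aureus* entries can stand.
2. Mark *S. pettenkoferi* isolates passing at under about 30 mm as pending, and obtain levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution. Include any that failed the screen, because resistance can be confined to norfloxacin.
3. Apply EUCAST version 15, scoring MICs over 1 mg/L as resistant and those over 0.001 up to 1 mg/L as "susceptible, increased exposure". List flagged isolates that cannot be tested as "not determined", with an explanatory footnote.
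4. Recheck disagreements with a gradient strip, adding gyrA and parC sequencing if further support is wanted. Count confirmed resistance regardless of the disc result.
5. Check the 30 mm trigger, which is provisional and thinly supported. Measure MICs for the large-zone isolates too, exclude repeats from the same source, and plot diameter against MIC. Look between 17 mm and the main cluster, then move the trigger to about that cluster's lower edge.
6. Calculate the miss rate as resistant isolates that passed divided by all resistant isolates, and give the counts, since small numbers make it uncertain.

She should not simply relabel the smaller zones as resistant, as their MICs may show otherwise. If the project later includes bloodstream or bone infections that might be treated with levofloxacin, she should consider direct testing at every zone size.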